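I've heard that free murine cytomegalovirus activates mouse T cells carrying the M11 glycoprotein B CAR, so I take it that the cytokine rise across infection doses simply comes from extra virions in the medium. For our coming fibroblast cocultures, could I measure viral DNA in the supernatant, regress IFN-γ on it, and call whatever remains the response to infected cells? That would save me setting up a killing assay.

Raising the infection dose increases supernatant viral DNA and the number of antigen-bearing cells together, so your regression could remove the very response you want. Virions do activate mouse M11 cells in vitro and probably contribute to the rise. Their share is unknown, however, and most of it could come from more infected cells displaying more antigen.

Test free virus directly. Leave out the fibroblasts and give 50,000 T cells medium or purified virions at a multiplicity of 0.5–8 for 24 hours. Include irrelevant-CAR and non-transduced cells, plus 1 μg/mL anti-CD3 and anti-CD28 as a positive control. Also try cell-free infected and uninfected supernatants collected over your coculture interval. Don't subtract those values either, since they can miss virions concentrated beside infected cells.

Keep the killing assay, because it tests the CAR against infected cells themselves. Six-hour release of virus-encoded luciferase is one option, though a negative wouldn't exclude recognition. Report IFN-γ as a response to infected cells, free virus or both, and rest your recognition claim on specific lysis together with surface glycoprotein B staining.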